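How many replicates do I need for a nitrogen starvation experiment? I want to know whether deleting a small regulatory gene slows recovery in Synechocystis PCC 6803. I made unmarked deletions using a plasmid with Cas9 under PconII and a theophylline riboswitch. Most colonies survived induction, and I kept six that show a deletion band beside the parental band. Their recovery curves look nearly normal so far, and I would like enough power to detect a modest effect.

Fix the strains before calculating replicates. The parental band means that intact genes remain, and they may mask the phenotype however many flasks you run.

High survival with mixed genotypes suggests too little induced Cas9 for roughly twenty chromosome copies. You can restreak on inducer, but PconII is reported to edit inefficiently. Rebuild with Ptrc, its 5′ untranslated region, the constant region and riboswitch B ahead of untagged Cas9. This supplies strong induction with little leak. Riboswitch C is a poor substitute because it is weak and still leaky. Include PnrsB driving LVA-tagged MazF for plasmid removal.

Select without inducer, then plate dilutions with and without 0.25 mM theophylline. The design has been tried at few loci, so check for good transformation and strong induced killing against a control lacking Cas9 expression. After 10–14 days, keep green colonies with no parental band. Cure them on nickel, expecting very roughly half to lose the vector.

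Then run pilot recovery curves with independent cured clones, and use their variance to set your replicate number.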